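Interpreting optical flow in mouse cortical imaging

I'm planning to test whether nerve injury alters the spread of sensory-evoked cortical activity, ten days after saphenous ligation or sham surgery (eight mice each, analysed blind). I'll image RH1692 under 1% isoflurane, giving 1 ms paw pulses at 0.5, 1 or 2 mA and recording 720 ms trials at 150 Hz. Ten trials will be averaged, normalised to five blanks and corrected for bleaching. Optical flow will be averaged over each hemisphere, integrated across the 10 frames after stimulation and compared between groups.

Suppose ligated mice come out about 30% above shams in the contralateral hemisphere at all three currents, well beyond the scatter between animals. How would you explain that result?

RH1692 reports membrane potential, mostly summed subthreshold activity in the superficial cortical layers. Optical flow estimates how that pattern moves between frames. Averaging its magnitude over a hemisphere and integrating over time gives an index that rises when activity moves faster or when more of the cortex takes part.

At 150 Hz, ten frames cover about 67 ms. A paw response typically reaches contralateral somatosensory cortex at roughly 15–25 ms and expands over the next few tens of milliseconds, so the window captures the onset and main outward spread.

Could leaving out later activity create the difference? Shams would need to produce the same spread, only late enough for much of it to miss the cutoff. With roughly 45 ms of response inside the window, a 30% gap would need a lead of the order of 10 ms in ligated mice. That is a large part of the entire paw-to-cortex latency, and ligation is not expected to speed conduction. The same gap at all three currents also argues against a timing accident, since stronger pulses tend to bring the response forward. Later waves may behave differently, but they would not undo a difference in this early phase.

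I would therefore conclude that nerve injury increases the early spread of sensory-evoked activity in the contralateral hemisphere. Both groups share the surgery, anaesthesia and processing, the analysis is blind, and the effect clearly exceeds the variation between animals.

The likely explanation is sensitisation of the somatosensory pathway, so that the same pulse recruits surrounding cortex more quickly or widely. Greater spinal or thalamic gain, weaker cortical inhibition and stronger horizontal excitation could each contribute, and the imaging does not distinguish among them. Report it as an approximately 30% increase in integrated optical flow during the first 67 ms, across 0.5–2 mA, ten days after ligation.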